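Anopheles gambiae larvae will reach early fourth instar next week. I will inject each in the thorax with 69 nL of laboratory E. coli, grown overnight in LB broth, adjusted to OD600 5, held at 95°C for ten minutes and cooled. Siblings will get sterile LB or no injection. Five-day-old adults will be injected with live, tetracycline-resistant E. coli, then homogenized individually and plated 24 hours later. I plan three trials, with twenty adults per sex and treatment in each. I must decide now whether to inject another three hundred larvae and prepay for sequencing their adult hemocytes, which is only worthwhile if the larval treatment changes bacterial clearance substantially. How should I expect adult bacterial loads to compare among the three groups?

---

At OD600 5, a 69 nL injection contains roughly three hundred thousand E. coli, but ten minutes at 95°C should kill essentially all of them. Peptidoglycan survives heating and can stimulate the IMD pathway, so a larval immune response is likely. What matters is whether that response lasts until the adult challenge.

The rest of larval life, pupation and five adult days add up to more than a week. Live bacteria in the larval hemocoel can persist through metamorphosis and keep stimulating immunity. Dead cells cannot replenish themselves, and they are phagocytosed and degraded, while induced antimicrobial peptide expression generally subsides within days. Improved clearance would therefore require retained fragments or a durable change in hemocytes or fat body. Both are possible, but the benefit of a live larval infection cannot be assumed for a single killed dose.

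Wounding and broth components could also alter adult loads, as could the selective death of weaker larvae. The LB group shares the wound and medium, so it accounts for much of this, and a healed larval puncture is unlikely to affect clearance greatly. Selection would need considerable extra mortality to imitate strong protection, which is less likely without a replicating infection.

A real benefit might be hidden by the wide variation in individual colony counts. With sixty adults per sex and treatment, an illustrative standard deviation of 0.7 log units gives a standard error near 0.13 for a difference. A consistent threefold reduction, about 0.5 log units, should be visible, so noise is unlikely to conceal an effect worth sequencing.

The most likely outcome is broadly similar adult loads in all three groups within each sex, with at most a small reduction after heated bacteria. Confidence is moderate, because killed bacteria can prime some insects. Run the three clearance trials, and hold off on the extra three hundred larvae and the sequencing payment until the counts show a substantial advantage over LB.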